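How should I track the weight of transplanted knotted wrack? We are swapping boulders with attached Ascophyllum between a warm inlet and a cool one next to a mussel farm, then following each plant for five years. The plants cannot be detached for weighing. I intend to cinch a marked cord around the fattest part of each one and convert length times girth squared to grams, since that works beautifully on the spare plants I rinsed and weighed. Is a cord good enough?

The cord is fine, but wrap it around all shoots 2–3 cm above the holdfast, at constant tension. If mussels settle, they will pad the fattest part and mimic growth, and separating shoots tied by their byssus threads will break your transplants.

Measure length L and basal circumference c on spare plants, clean and weigh them, and fit ln(mass) = a + b ln(L × c). Accept the looser fit, because you can repeat this measurement annually. These fouling effects are observed but unquantified, so check by measuring fouled spares before and after cleaning.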